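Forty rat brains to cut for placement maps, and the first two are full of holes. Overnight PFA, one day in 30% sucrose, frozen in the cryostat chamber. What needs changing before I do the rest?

The holes are most likely ice crystal damage, so give the brains longer in sucrose and freeze them faster. One day is rarely enough for a whole rat brain, and the cryostat chamber freezes slowly enough for large crystals to grow.

Leave the rest in 30% sucrose in PBS at 4°C until they sink, usually three to five days. Use 30 to 40 mL each and change it once. Trimming to a block around the track speeds this up, and 0.02% sodium azide will protect any waiting more than a week. Overnight PFA is fine after a good perfusion, but give unperfused or pink, soft brains another day or two before sucrose.

Blot each brain dry and freeze it in isopentane cooled on dry ice to about -40°C for 30 to 60 seconds. Much colder or longer risks cracking. Burying it in powdered dry ice also works well. Store wrapped at -80°C, then allow 30 to 60 minutes at -20°C before cutting at 40 to 50 µm.

Cut one before freezing the other 37. If holes persist and are smooth and vessel-shaped, suspect high perfusion pressure, which rarely prevents mapping. Refreezing won't repair the first two, but keep their sections, as a Nissl stain often shows enough to place the tips.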